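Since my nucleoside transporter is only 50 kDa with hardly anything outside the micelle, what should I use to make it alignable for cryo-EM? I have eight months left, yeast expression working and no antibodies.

I would make a rigid BRIL fusion and add the published anti-BRIL Fab, BAG2, while starting a synthetic nanobody selection as backup. The fusion uses your working yeast system and adds about 60 kDa without antibody discovery. First check the oligomeric state by SEC-MALS, because concentrative nucleoside transporters are generally trimers and may need no marker, whereas an equilibrative monomer probably will.

1. In month one, obtain the Fab or its expression plasmid and design 8 to 12 fusions with AlphaFold. Insert BRIL into a short, nonconserved loop with continuous helices at both junctions, or extend a terminal helix, varying the junctions one residue at a time. Avoid flexible linkers and the gating regions.

2. In months two and three, screen by GFP-based FSEC and keep two or three monodisperse constructs that shift with Fab. Confirm ligand binding or uptake, since a fusion can distort the protein or lock one state.

3. By month four, mix with a 1.5-fold excess of Fab, run gel filtration and freeze at roughly 3 to 8 mg/mL. Adding the anti-Fab hinge nanobody stiffens the marker, and a tight inhibitor limits transporter motion. Collect a few hundred movies per construct. Visible transmembrane helices in 2D classes mean you can proceed, while a sharp Fab beside a blurred micelle suggests a flexible junction.

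4. If nothing is rigid by month five, switch to the backup, leaving the last two months for collection and processing.

For that backup, request a yeast-display nanobody or sybody library now, as selection and validation take two to three months. A nanobody adds only 15 kDa, but you can enlarge it with NabFab or Legobody after checking scaffold compatibility. Make this your first choice if you need the unmodified transporter or a nearby lab runs selections routinely. Immunization would leave too little margin.

Whichever route works, keep free detergent low, for example around 0.001 to 0.002% LMNG in the final column, because empty micelles hamper picking at this size.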